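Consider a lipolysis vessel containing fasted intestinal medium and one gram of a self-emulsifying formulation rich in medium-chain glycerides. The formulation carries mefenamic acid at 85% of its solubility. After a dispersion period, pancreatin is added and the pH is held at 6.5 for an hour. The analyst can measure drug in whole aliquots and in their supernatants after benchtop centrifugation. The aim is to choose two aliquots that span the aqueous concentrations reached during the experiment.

Start with a mass balance per unit volume, corrected for enzyme and titrant additions. Total drug T is divided among supernatant A, dense oil O and precipitate P, so A = T − O − P.

During dispersion, fine droplets resist sedimentation and belong to A. If nothing has separated, O and P are near zero, and A approaches its ceiling, T.

When digestion begins, O and P can rise sharply, possibly because digestion products briefly overwhelm the medium. Later, drug partly returns from the separated material and A rises again. The minimum of A occurs where O + P peaks, which is early. An endpoint sample therefore overestimates the minimum by however much has returned.

It follows that the aliquots belong immediately before enzyme addition and about 5 minutes after. Inhibit lipase on collection to preserve that state, centrifuge identically, and exclude the dense oil. Then calculate 100 × A / T, using a whole aliquot for T.

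The balance does not fix the timing, and supporting data are limited. Check it by sampling dispersion and 5, 10, 15, 30 and 60 minutes.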